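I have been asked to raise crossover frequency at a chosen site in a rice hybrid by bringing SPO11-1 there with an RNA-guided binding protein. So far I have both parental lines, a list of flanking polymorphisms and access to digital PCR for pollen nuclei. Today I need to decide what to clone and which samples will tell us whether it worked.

Most people would start with cDNA to keep the plasmid small. Under the maize ubiquitin promoter, however, that form of dCas9-SPO11-1 does not restore fertility to spo11-1 mutants, so I should not expect crossovers from it. I will clone the genomic sequence with its introns.

My first test will be seed set in homozygous null regenerants against dCas9-only controls, plus a check that the fusion stays intact in anthers. Only then will I screen hybrids for protein, individual guides and target binding.

Each pollen run needs the test hybrid, a wild-type hybrid and pooled pollen from the two parents. The pool contains no true recombinants, so it measures an error rate that may rival my signal. Using recombinants per genotyped nucleus, I will compute (test − pool)/(wild type − pool), carry through the uncertainty of all three counts and show the uncorrected ratio alongside.

Success varies between labs. I will believe an increase once it recurs in heterozygous progeny compared with siblings carrying the fusion without guides.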